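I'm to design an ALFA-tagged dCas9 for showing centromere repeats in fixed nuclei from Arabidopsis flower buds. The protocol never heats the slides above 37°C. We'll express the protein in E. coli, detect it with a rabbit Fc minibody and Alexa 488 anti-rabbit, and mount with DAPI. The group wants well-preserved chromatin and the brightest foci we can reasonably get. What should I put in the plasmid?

Heat damage to chromatin is the usual fear with DNA labelling, but at 37°C I can put that aside.

What I do have to settle is how many handles to give a large detection reagent, when all of them hang from a molecule that must stay active. Caution suggests very few. Yet a small cluster may offer room for only one bulky partner, so that caution buys little signal. At the other extreme, a mass of handles may get in the molecule's way. These are plausible explanations only, and they can't tell me where the limits fall.

My handles are ALFA copies, and the activity at stake is DNA binding by dCas9. My instinct would be three per end, nicely spaced. That would produce foci, and we might never realise that we were working at half the available brightness.

Empirically, minibody plus secondary gives a nearly proportional return between three and twelve tags. Six per end is about twice as bright as three per end, and short spacers can't measurably close that gap. Twelve per end overshoots, with weaker labelling and more background. Totals between twelve and twenty-four are untested, so I'll stay at twelve.

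The plasmid will encode six tags before dCas9 and six after it, then the histidine tag. I'll include five-residue glycine-serine linkers simply to match the best tested protein.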